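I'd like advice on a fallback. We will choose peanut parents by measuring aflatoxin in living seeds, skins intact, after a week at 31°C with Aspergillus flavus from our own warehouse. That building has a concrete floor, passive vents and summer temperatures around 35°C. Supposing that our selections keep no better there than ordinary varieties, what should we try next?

Most people would suspect an irrelevant laboratory strain, but your fungus comes from the warehouse itself.

I'd look at the use of one test condition for every genotype. Genetic differences can shift the range in which a defence operates, so winners at one point needn't win elsewhere. Some Pseudomonas mutants, for example, get no antibiotic protection from the usual dose of indole, yet are protected at another.

Your fixed dose is temperature, and it may overrate seeds that cope only with milder conditions. Maize resistant at 31°C can be as contaminated as susceptible maize at 35°C, probably through failing host resistance.

For peanut, treat that as a suspicion. Test selections and a susceptible variety at both temperatures, in triplicate, twice, including killed seeds. Toxin rising with heat only in living seeds would point to the host. Ideally, do this before crossing, and keep lines that stay low at both.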